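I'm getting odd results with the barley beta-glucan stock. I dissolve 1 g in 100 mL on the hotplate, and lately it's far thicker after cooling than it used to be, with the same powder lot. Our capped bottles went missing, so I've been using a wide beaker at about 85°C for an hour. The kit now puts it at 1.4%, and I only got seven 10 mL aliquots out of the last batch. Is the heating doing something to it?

You're losing water by evaporation. One gram in the roughly 70 mL you recovered is 1.4%, just what the kit says. Beta-glucan viscosity climbs steeply with concentration, so that can easily make it several times thicker.

For the next batch:

- Weigh the beaker and stir bar, add the powder and water, and note the total.
- Cover it with foil or a watch glass while heating. A foil-capped conical flask is better still.
- Once it has dissolved and cooled, add water back to the starting weight and stir until uniform before aliquoting.

You can rescue the existing aliquots by adding 4 mL of water to each 10 mL, warming them capped and mixing well. If any have gelled on standing, take them to about 80°C until smooth. Check any experiments that used the beaker batches, since they may have had about 40% more beta-glucan than intended.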